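Dear student,

Anyone engineering bacteria to attach sugar to an antibiotic scaffold would assume that sugar is plentiful if no bare scaffold remains. Yet deleting other pathways that consume the sugar's precursor can raise output greatly. Nobody knows why unused scaffold fails to accumulate, but the broader pattern is useful: what one consumer delivers depends on what the others take. Now to your project.

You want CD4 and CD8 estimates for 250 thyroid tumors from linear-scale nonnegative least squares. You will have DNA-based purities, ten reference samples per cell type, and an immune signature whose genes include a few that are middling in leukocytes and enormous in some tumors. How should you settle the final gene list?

Your two similar references also draw from one pool, dividing T cell signal as those pathways divide precursor. Here the division is computational. Squared error gives huge values the deciding vote, inflating whichever subset fits them better at the other's expense. You could end up claiming that one subset excludes the other.

You need both competitors, so remove what skews their contest. After purity screening and joint batch correction, drop each reference's top 1% of genes and fit. That trim leaves tumor-only extremes behind, so correlate the two estimates before interpreting or combining them. At r ≤ -0.3, list every tumor's highest remaining signature gene, strike the entire list from all tumors and references, and refit, repeating until r is above -0.3. Passing this rule of thumb is no validation, so confirm that subset markers survive and seek stained sections for comparison.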